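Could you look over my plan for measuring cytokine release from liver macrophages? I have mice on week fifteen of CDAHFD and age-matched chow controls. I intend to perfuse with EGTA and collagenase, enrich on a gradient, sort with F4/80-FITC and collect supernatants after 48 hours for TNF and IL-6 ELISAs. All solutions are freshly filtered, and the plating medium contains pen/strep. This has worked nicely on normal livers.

Your cells meet no antibiotic until plating, although they come from CDAHFD livers. Such tissue can contaminate cultures consistently while chow tissue stays clean, probably because it already holds bacteria from the intestine. Macrophages respond to bacteria with TNF and IL-6, so growth in the dish could pass for a diet effect.

1. Run the EGTA as usual. Include penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL in all later buffers, covering digestion, washing, gradient, staining and sorting. Keep the medium supplemented and handle both groups alike.

2. Rehearse with one animal per diet and a cell-free buffer well, examining them daily. Diet-only contamination suggests a tissue source, which you can pursue with liver 16S qPCR. The regimen is borrowed from stellate work, so check macrophage viability. It neither assures sterility nor removes endotoxin.

3. Begin with collagenase I at 375 U/mL and dispase at 2 U/mL, perfusing 50 mL at 6 mL/min. Mince, hold at 37°C for 25 minutes, centrifuge for 15 minutes at 600 g, discard the fat and wash with PBS before your gradient. Confirm that your epitopes survive.

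4. Replace FITC with a far-red label. Even when fibrotic, these livers yield many droplet-filled cells that appear to be stellate and fluoresce green unaided. They could land in your FITC gate. Locate them using unstained diet and chow samples under 405 and 488 nm excitation.

5. Collect those fragile cells separately through a 100 µm nozzle at 25 psi. Try medium 561 nm side scatter on a linear scale and look for distinct droplets under the microscope. Co-stain both fractions for CD45, F4/80 and desmin, since the green cells also express CD68 and their identity is unsettled.

6. Plate the same day, and normalize cytokines to manual viable counts, because the sorter's tally will be too high.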